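Two identical copies of a cloning vector can sit in one DNA circle, separating two unrelated inserts. Short-read assembly merges the copies, and trimming away vector sequence hides the junctions. The investigator sees one interrupted insert and may assign genes from two organisms to a single source.

Light scattering can mislead in a comparable way. Purified gene delivery particles gather into clusters in neutral buffer, probably by their envelope sugars, and each cluster is sized as one large particle. Both methods take a composite for a single thing, so they find too few things with too much in each.

**Worked case**

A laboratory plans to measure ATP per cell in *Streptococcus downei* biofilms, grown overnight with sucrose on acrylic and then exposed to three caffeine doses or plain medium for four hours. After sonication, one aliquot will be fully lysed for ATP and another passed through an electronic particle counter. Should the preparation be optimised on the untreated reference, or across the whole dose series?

The denominator is a count of objects, each presumed to be single, and it shrinks whenever objects stay attached. A bacterial clump, like the double clone or the particle cluster, registers once, yet all its members contribute ATP. If caffeine promotes cohesion, ATP per cell will read high, perhaps concealing a real depletion.

Such cohesion is known in *S. mutans*. Within four hours, caffeine or xylitol can leave an established biofilm so tough that sonication suited to controls yields large aggregates. An induced lectin binding cells to matrix appears responsible. Whether *S. downei* does likewise must be checked, so use the whole series.

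Compare 4, 8, 12 and 16 ten-second cycles at each dose, scoring the fraction of cell area in aggregates in at least three fields. Give every sample the shortest routine that disperses the most resistant condition, provided that controls retain their viability and ATP.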